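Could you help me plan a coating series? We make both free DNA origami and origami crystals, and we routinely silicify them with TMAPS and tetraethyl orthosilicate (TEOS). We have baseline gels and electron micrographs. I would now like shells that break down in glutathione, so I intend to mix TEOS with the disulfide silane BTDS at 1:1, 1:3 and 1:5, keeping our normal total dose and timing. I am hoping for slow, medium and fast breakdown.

Feed ratios do not tell you what a coating is made of. TEOS seems to enclose the DNA in an uncleavable network while the bulkier BTDS is still getting started. Even your 1:5 mixture could resist glutathione, leaving you with no degradable sample at all.

Make your lead condition one with no TEOS, and abandon your normal dose and timing, because BTDS alone builds protection slowly.

For the free origami, work at 50 nM. Find each silane amount by multiplying concentration, volume, nucleobases per structure and the desired molar excess. Use an excess of six for TMAPS, followed by 125 for undiluted BTDS, and keep the tubes rotating for four days. Your TEOS control needs just a 15-fold excess and six hours.

For the crystals, take 40 µL at 30 nM monomers and add 0.75 µL of a 1:9 dilution of TMAPS in methanol. After 30 minutes of shaking at 4°C, pipette in about 1.9 µL of undiluted BTDS. Step up to room temperature across about eight hours and shake until morning.

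Next, ask separately whether the shell protects and whether reduction defeats it. Set up paired tubes with and without fresh 10 mM glutathione, wait three hours, and wash. Transfer them, plus uncoated and TEOS-coated material, into magnesium-free Tris-acetate-EDTA for no less than three hours. Run gels on the free origami and image the crystals.

You have succeeded if the uncoated and reduced BTDS samples are the only ones destroyed. Should the unreduced BTDS samples also fail, keep increasing precursor and reaction time. Reduced crystals may look whole until the magnesium is removed, so withhold judgment until then.

Other groups' outcomes are mixed, little is known about different ratios, and the kinetic account is unproven. Carry one blend through the same assay to see how it behaves in your hands.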